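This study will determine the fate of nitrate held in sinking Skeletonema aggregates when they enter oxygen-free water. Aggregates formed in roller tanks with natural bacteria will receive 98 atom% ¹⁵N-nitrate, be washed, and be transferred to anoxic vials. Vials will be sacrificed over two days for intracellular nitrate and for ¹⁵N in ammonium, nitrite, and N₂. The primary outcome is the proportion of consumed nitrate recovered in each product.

We will first measure the labeled fraction of the store itself, f, in every batch at time zero. Nitrate already in the cells can leave f at one half or less, even after starvation. Substituting the tracer's enrichment could therefore understate yields two- to threefold and suggest a nonexistent sink.

At least three washed replicates will be extracted by freeze-thaw cycling and corrected for adhering water. One portion of each extract will give total nitrate. Another will be cleared of nitrite, reduced with cadmium, and treated with sulfamic acid to give N₂ for isotope ratio mass spectrometry. We will calculate f as ¹⁵N-nitrate divided by total nitrate.

Each yield will equal the product's rise in excess ¹⁵N / (f × fall in total stored nitrate), with the error in f propagated. Gas label will be counted as excess ²⁹N₂ plus twice excess ³⁰N₂.

We will verify that products accumulate as the store shrinks and that recovery is not significantly above 100%. If external nitrate is taken up, f will be measured at each sampling. Only a deficit remaining after the corrected yields are summed will be considered for leakage or assimilation.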